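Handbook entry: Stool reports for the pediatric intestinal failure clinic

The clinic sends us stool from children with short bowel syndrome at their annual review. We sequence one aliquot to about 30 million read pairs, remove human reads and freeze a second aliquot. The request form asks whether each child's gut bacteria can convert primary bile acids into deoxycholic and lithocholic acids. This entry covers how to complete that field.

Short bowel stool can yield baiA, baiB, baiCD, baiF and baiH together while containing almost no secondary bile acids, probably through homologs in nonproducers.

1. Load all eight Bai proteins and decoy homologs, covering Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. Classic producers alone represent little of the gut's baiE.
2. Begin with 80% identity over 30 residues and two independent fragments per gene. If hits are scarce, add references, because looser cutoffs can admit baiE-like genes from outside complete operons.
3. Read the table gene by gene, because totals hide which genes matched.
4. Enter positive for baiE with baiG or baiI. Confirm the five common genes, but never substitute them, since they can all mislead together.
5. Enter negative when baiE, baiG and baiI are all undetected. Record depth, because short genes are easily missed.
6. Flag other patterns and review their alignments. If pressed, follow baiE, because production can occur without baiG or baiI.
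7. Measure bile acids in some spare aliquots, because evidence for this rule is thin.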